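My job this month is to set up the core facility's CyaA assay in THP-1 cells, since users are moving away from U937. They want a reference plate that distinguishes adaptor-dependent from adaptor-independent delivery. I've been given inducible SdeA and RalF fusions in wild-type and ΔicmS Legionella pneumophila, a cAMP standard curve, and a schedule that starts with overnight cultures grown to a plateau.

That plateau worries me, whichever host I use. Entering stationary phase, ΔicmS bacteria degrade the coupling protein DotL, so even RalF would look adaptor dependent beside a perfectly phase-matched wild type. I might wrongly blame the THP-1 cells.

Since Dot/Icm is active during exponential growth, I'll add IPTG early in that phase, allow around 2.5 hours, and take late exponential cells before DotL declines. Hourly DotL blots will set my cutoff. I'll approve the plate when, with comparable expression, RalF delivery is similar from both strains and SdeA delivery drops sharply in the mutant.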